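A developmental biologist would naturally assume that stripes of guidance protein strong enough to repel one kind of neuron are strong enough to test another. Yet a population that spreads evenly over them can gather on stripes with fivefold more protein.

Pain researchers meet something similar when filaments chosen for a rat's paw draw no flinch from its chin during feeding, although heavier ones do. In each case, apparent indifference reflects a borrowed stimulus.

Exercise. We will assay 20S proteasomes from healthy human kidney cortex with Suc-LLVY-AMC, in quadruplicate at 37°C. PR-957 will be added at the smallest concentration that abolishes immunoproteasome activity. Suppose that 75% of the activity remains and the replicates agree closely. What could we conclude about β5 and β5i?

Solution. The concentration was proved on a single responder, and less sensitive ones may escape it every time. Immunoproteasome stands where the repelled neurons and paws stood. The overlooked responder is the β1–β2–β5i intermediate, so assigning all 75% to standard proteasomes risks overstating them. We can conclude only that β5i supplies at least about 25%.

Limited evidence shows that this intermediate requires more PR-957 than other β5i subtypes. Simply adding more could inhibit β5, so titrate the sample and all four purified subtypes from 10 nM to 10 µM. Repeat the measurement where β1–β2–β5i is fully blocked and standard proteasome is spared. Then immunodeplete β5i, which should reduce the original resistant activity if intermediates contributed.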